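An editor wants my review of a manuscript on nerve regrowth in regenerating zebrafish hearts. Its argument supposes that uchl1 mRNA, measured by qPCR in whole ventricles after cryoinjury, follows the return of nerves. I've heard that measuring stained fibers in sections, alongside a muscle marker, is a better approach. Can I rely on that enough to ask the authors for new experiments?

Most reviewers would first request more reference genes, which would leave the transcript's source unidentified. In mouse myocardium, myocytes make most UCHL1 protein and drive its increase after infarction. Zebrafish mRNA need not behave that way, but whole-ventricle extracts pool every cell, so a change in muscle could pass for regrowth or conceal it.

Sections address that directly by showing where signal lies. I regard them as the strongest candidate, with success depending on how well the markers label regenerating fish axons. The authors should demonstrate that staining.

I'll ask for UCHL1 and a myocyte marker together in uninjured hearts and at every stage, using identical exposures and an isotype control. Myocyte labeling above background would establish a muscle contribution, though its absence wouldn't rule out a faint, widespread one. They should add tyrosine hydroxylase for sympathetic axons and report fiber area outside myocytes per myocardial area in matched regions.

I'll recommend major revision, with the qPCR described as total ventricular uchl1 expression and regrowth claimed only where fibers show it.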